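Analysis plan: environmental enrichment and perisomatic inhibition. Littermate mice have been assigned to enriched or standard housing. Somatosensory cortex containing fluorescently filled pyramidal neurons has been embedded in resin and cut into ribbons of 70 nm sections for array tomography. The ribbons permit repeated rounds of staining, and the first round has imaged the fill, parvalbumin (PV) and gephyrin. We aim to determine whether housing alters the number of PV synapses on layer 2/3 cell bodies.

The primary outcome will be receptor-confirmed PV synapses per soma, irrespective of gephyrin. Even at this resolution, about a fifth to a third of somatic inhibitory synapses have no detectable gephyrin. Positive boutons have nearly twice the volume, so a gephyrin requirement would select large synapses and could turn a housing effect on the scaffold into an apparent effect on number. Contact alone would admit boutons that synapse on other cells.

1. We will restain for GAD, VGAT, synapsin and the GABA-A receptor α1 subunit, align the rounds and reconstruct each soma.

2. An analyst blind to housing and gephyrin will list all PV-positive, VGAT-positive boutons touching the soma. We will repeat this at several size cutoffs, since strict ones preferentially remove gephyrin-negative boutons.

3. A synapse will require GAD, VGAT and synapsin together on at least two consecutive sections, with adjacent α1 on at least one. The receptor signal must lie between the bouton and that soma.

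4. Once the list is locked, we will inspect every section through each contact and record gephyrin as detected or undetected. Undetected will not be interpreted as absent or silent.

5. We will report appositions, confirmed synapses and the gephyrin-positive fraction for each cell and animal, comparing groups with the animal as the unit. No fixed correction will be applied, because the fraction varies with cell and method.

6. As rough checks, we expect 100 appositions per complete soma and gephyrin at two thirds to four fifths of confirmed synapses. Thresholds will not be tuned towards complete colocalisation. Strong gephyrin at nearby dendritic synapses at the same depth will argue against staining failure.

These expectations rest on limited evidence, and results from other laboratories are mixed. We will therefore examine a subset of gephyrin-negative contacts from both groups by serial electron microscopy before presenting counts as absolute.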